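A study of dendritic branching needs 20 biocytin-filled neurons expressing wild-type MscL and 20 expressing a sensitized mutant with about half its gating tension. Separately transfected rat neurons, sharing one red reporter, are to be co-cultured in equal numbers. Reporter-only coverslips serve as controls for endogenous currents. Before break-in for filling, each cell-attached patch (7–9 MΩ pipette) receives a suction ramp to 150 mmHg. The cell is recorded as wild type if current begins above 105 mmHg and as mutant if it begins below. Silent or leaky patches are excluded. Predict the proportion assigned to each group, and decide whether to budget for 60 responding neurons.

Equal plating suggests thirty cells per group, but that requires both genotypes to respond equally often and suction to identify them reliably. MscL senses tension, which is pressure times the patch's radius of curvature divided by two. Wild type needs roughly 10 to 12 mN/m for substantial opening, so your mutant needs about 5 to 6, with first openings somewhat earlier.

Your rule assumes that this twofold gap shows up in the first current from a newly sealed patch. Does it?

No calculation from these details could tell you. What has been observed experimentally is that the first few ramps on an intact neuron can give only partial responses, bursts of small events beginning at similarly high suction in both variants. Full responses, which reveal the mutant's lower threshold, can take repeated ramps to emerge. Initial support from the cytoskeleton is one possible cause. The evidence is thin, but you could see whether your mutant behaves this way by plating it alone, ramping a few patches repeatedly and plotting onset pressure against ramp number.

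With one ramp per cell, any mutant giving such a late response enters the wild-type group. That would leave you short of mutant calls and dilute any branching difference, however many cells you added.

Expect assignments to lean towards wild type, possibly heavily, and do not budget for sixty responders under this rule. Give the two constructs distinguishable reporters, keep the co-culture, and fill twenty neurons of each known genotype.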